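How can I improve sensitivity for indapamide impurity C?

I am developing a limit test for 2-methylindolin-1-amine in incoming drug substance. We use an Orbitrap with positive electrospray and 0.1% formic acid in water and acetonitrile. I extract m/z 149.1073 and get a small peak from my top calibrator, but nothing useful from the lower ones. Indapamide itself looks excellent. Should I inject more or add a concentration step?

Before doing either, extract 147.0917 ±0.003 from your full scans. N-aminoindolines are easy to oxidise, and this one can show up chiefly as [M+H−2H]⁺, leaving only a remnant where you are looking. Indapamide behaves normally because its amino group is acylated.

I can't promise how much you will gain, as the supporting evidence is slim and your source may differ. Make up a new standard, acquire it in full scan with minimal fragmentation, and compare both ions in spiked drug substance. If 147.0917 reliably has the better signal-to-noise ratio, base the test on it. Keep 149.1073 as extra evidence, but don't make it mandatory near the detection limit, or you will reject real detections.

You will also need a retention time criterion. The degradant 2-methylindol-1-amine has an [M+H]⁺ with the very same elemental composition, which even an Orbitrap cannot resolve. Inject it alongside impurity C if you can get it. During validation, make sure neither the response nor the ion ratio shifts with level, matrix or position in the queue.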